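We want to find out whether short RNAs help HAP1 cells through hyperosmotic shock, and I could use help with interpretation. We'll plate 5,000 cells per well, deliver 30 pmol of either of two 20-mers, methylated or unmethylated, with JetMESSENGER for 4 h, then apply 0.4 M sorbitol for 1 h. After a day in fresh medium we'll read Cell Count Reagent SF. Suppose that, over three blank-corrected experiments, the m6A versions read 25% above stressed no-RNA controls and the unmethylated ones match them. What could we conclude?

Your no-RNA controls miss a substantial transfection, since 30 pmol of a 20-mer is roughly 200 ng, or 300 nM in an assumed 100 µL. Taking up that much complexed RNA could alter growth or metabolism by itself. However, the unmethylated oligos bring the same sequences, dose and reagent, and they read the same as the controls. Delivery alone therefore doesn't account for the 25% gain, which tracks with the methyl mark.

Provided the gain is consistent across the three experiments, you could conclude that the m6A versions increase the viable-cell signal a day after hyperosmotic shock, while their unmethylated counterparts do not. Seeing it with both 20-mers suggests that it isn't peculiar to one sequence.

That fits the methylated RNAs helping the cells recover. Reagent SF measures WST-8 reduction, so the gain could reflect survival, regrowth or activity per cell. To call it specifically stress protection, run the same transfections without sorbitol and see whether the advantage shrinks or disappears.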